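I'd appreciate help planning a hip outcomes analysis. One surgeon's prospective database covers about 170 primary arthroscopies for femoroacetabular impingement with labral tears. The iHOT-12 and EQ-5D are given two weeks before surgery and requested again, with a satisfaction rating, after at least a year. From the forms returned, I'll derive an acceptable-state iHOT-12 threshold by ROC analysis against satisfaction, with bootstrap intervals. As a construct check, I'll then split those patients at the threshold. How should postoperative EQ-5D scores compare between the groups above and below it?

Postoperative EQ-5D scores should be clearly higher in patients above the iHOT-12 threshold. The instruments overlap in pain, mobility and usual activities, and in otherwise fairly healthy arthroscopy patients the hip is often the main limit on all three. Expect the upper group to cluster near full health, with lower and more scattered scores below the threshold, and some overlap.

Patients who return forms may differ in age, sex or baseline severity from those who do not. That could move the exact cutoff somewhat, and bears on how widely it applies. To erase this comparison, however, response would have to select patients whose hip function was unrelated to their general health, which is implausible. Both groups come from the same responders, and the link holds across ages, sexes and severities.

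Report the response rate, each group's median and interquartile range, and the difference with a bootstrap interval. A Mann-Whitney test suits the EQ-5D's ceiling effect. A clear separation would support the construct validity of your threshold.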